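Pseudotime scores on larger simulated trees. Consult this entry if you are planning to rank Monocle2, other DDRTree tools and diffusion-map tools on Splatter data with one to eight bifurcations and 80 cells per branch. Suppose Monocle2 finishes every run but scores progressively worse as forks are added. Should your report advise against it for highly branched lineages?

Rerun every tool on PROSSTT with the same bifurcations and cells per branch, and compare pseudotime and branch accuracy at each level.

With count settings near default, Splatter's embedded tips and branchpoints frequently fall beside earlier segments. Monocle2's ordering declines as these short-circuits mount, and diffusion maps resist them. Sparse PROSSTT trees can favour DDRTree tools for pseudotime, although diffusion maps remain best at branch assignment.

Do not simply delete the troublesome trees. Weak simulated divergence is the likeliest cause, but it is unconfirmed. Compare noise-free gaps between non-adjacent branches, per unit branch length, against matched trees built to diverge. If yours are much narrower, regenerate them or report them apart. If they are comparable, keep them and count nearest-neighbour links between those branches in normalized counts and each embedding. Excess links point to noise or embedding without establishing what lowered the scores.

Fault Monocle2 if it fails on verifiably separate branches that other tools resolve from the same data. Otherwise, recommend a rival only where its advantage holds on both simulators.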